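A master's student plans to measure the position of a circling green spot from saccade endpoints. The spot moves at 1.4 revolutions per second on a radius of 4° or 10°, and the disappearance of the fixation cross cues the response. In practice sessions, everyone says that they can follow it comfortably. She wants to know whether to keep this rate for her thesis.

**Does comfortable tracking justify the rate?**

No. Saccades undershoot well below attention's limit. Expect her outer endpoints to fall over a third short.

**What should determine the ceiling?**

She should choose an acceptable gain g (amplitude/radius), then cap linear speed at −100 ln[(g − 0.39)/0.56]. Choosing 0.85 gives approximately 20°/s.

**Which rates follow?**

Using f = 20/(2πR), she gets 0.80 rev/s at 4° and 0.32 at 10°, or 0.32 for both. Support for this scaling is limited, so she should measure gain around each ceiling, keeping short saccades.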